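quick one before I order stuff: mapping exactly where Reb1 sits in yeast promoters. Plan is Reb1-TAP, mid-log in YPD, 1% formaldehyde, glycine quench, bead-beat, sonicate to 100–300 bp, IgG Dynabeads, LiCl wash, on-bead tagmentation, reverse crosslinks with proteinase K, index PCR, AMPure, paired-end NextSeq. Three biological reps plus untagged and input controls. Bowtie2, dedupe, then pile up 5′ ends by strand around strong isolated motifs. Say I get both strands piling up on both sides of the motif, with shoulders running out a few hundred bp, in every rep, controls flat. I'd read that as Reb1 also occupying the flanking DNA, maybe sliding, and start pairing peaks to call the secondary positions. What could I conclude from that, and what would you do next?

Consider what happens to one Reb1-bound fragment during this protocol. Formaldehyde fixes the protein in place, sonication leaves a variable length of DNA on either side, and the bead captures the whole piece. Tn5 then inserts wherever that DNA is accessible. Each read's 5′ end therefore marks a transposase insertion, which need not lie at the edge of a bound protein.

Each insertion creates ends facing both ways, and Tn5 holds the cut pieces together until it is stripped off. Two insertions in the same flank can thus yield a library fragment that never contained the motif but stayed tethered to Reb1. This puts both strands on both sides of a single stationary protein. Fragments of 100 to 300 bp, plus any longer survivors, can account for shoulders on roughly the scale described. Local sequence preference and neighboring nucleosomes can then shape those shoulders into reproducible bumps.

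Nonspecific bead binding and general promoter accessibility are less convincing explanations, given the flat untagged and input controls. However, those controls cannot distinguish flanking occupancy from flanking DNA recovered with correctly bound Reb1. Replicates would reproduce either equally well. Nearby motifs are also an unlikely cause because the chosen sites are isolated.

Pairing opposite-strand peaks makes sense when an exonuclease has digested up to a crosslink from each direction. There is no such digestion here, so pairing risks turning preferred insertion sites into fictitious binding positions. Sliding is further out of reach, since a fixed population average does not record movement.

I would conclude only that Reb1 is enriched around these motifs, and I am confident that the pattern alone would not establish secondary occupancy. Before ordering, make one change by switching to a ChIP-exo protocol with lambda exonuclease digestion on the beads. A single bound position should give plus-strand stops just upstream and minus-strand stops just downstream, with the broad shoulders largely collapsing. Hold off on calling secondary positions until those data exist.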